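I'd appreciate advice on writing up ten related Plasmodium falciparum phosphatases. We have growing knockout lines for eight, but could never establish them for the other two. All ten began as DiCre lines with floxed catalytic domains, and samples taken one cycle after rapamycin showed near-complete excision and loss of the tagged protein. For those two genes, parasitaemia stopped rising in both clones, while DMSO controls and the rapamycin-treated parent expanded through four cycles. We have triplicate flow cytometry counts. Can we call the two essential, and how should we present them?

Yes, call them essential for asexual blood-stage growth under your culture conditions.

An unobtainable knockout is ambiguous when you select for a disruption and nothing comes up. The plasmid may simply never have integrated, and among related enzymes with few essential members, that can account for most missing lines. Your samples after rapamycin remove this doubt. The catalytic domain and the protein were gone, and you then watched those parasites stop multiplying. You can proceed with the standard analysis.

1. Present the excision PCR and protein measurements for each clone, with the sampling time, so readers can see that inactivation occurred in the cultures you followed.

2. Apply the same cytometry gates to treated and control samples, and subtract the background from uninfected red cells. Multiply each parasitaemia by the cumulative dilution factor if you split the cultures.

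3. Divide by the starting value and plot all four cycles on a logarithmic axis. Show the individual replicates, and state whether they are separate experiments or parallel wells.

4. Calculate multiplication per cycle as corrected parasitaemia divided by its value one cycle earlier. Report this for rapamycin and DMSO, with the spread between replicates.

5. Display both clones alongside the treated parent. Agreement between clones argues against a clonal accident, and the parent shows that rapamycin and active recombinase do not explain the arrest.

6. Label the two genes "Essential", citing conditional excision as the evidence. Label the eight "Dispensable in vitro", and give their growth rates separately, since a viable mutant can still be impaired.

7. State the scope in the legend. These experiments do not address mosquito or liver stages, or the loss of several phosphatases together.

You can report two essential genes out of ten. There is no reason to discount that number for failed targeting or to delay the manuscript for more knockout attempts.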